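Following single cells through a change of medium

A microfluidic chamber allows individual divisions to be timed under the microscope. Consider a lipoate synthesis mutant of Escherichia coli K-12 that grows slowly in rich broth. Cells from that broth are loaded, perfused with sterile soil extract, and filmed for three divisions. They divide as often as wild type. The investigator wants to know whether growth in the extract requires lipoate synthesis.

Most people would first flush the chamber thoroughly and film again. Flushing, however, leaves enzyme-bound lipoate in place, and a pool inadequate for broth may sustain several divisions where demand is lower. Instead, pre-grow both strains in defined medium with lipoate low enough to limit mutant yield without reducing viability, alongside amply supplied controls. Film each for longer, with and without lipoate in the extract. If only depleted mutants stall and lipoate rescues them, stored cofactor probably explained the original divisions. Such masking has been little tested, so check it in each system.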